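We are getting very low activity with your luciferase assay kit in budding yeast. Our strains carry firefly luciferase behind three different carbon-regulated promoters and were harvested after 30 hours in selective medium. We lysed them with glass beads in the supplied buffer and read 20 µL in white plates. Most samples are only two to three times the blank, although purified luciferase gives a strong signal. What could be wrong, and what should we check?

The likeliest cause is that the cells contained little luciferase at harvest. By 30 hours, cultures have often used up their sugar and slowed down, and firefly luciferase turns over within hours, so earlier expression is lost. Your purified enzyme result shows that the reagent and reader work, but it does not test extraction.

- Check timing and carbon source first. Harvest at OD600 0.5 to 1 after about four to six hours under inducing conditions. GAL promoters need galactose without glucose, ADH2 needs glucose removed, and HXT1 needs high glucose. If you use ADH2, include a culture grown on ethanol, since it can stay weak when glucose simply runs out in minimal medium. Include a constitutive reporter if you have one.
- Lysis may be incomplete, as older cells have tough walls. Use 0.5 mm beads for six 30-second bursts with a minute on ice between them, then check breakage under a microscope and measure protein. Add protease inhibitors and assay promptly, since heat and proteolysis destroy activity.
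- The lysate may inhibit the reaction. Spike equal amounts of purified luciferase into lysate and buffer alone. If the lysate reads lower, wash the cells before lysis and try five- and tenfold dilutions.

Spiking a second sample before bead beating will reveal any losses during extraction. If both spikes recover well and induced, well-lysed cells still read low, check the promoter junctions and reading frame, and blot for luciferase. Use lysate from cells without the reporter as your background.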